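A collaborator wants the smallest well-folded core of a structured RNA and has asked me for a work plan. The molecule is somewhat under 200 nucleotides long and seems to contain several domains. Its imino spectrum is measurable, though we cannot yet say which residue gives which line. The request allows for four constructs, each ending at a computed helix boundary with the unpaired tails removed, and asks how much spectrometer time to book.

I recommend booking time for a coarse truncation series and a single-nucleotide scan, with the spectra deciding the endpoints. Four modelled constructs could all miss, because predicted helices may be wrong and a supposed tail may secure the core.

I would bring both termini inward by 10 nt per round until we reach the target, then reuse the primers for lopsided fragments. These must include pieces smaller than any that misfold, as further cutting can eliminate the strand responsible.

All spectra need the same conditions as the intact RNA. An unfamiliar line counts against a fragment. So does the absence of a native line that a smaller piece still shows.

Where adjacent fragments switch from having extra lines to lacking native ones, I would lengthen the smaller residue by residue at one terminus, then try trimming the other. The shortest clean, complete match goes forward to an imino NOESY overlay and any available functional test.

I should tell my collaborator that this approach rests on sparse evidence. Comparing consecutive lengths will reveal whether our RNA is more forgiving.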